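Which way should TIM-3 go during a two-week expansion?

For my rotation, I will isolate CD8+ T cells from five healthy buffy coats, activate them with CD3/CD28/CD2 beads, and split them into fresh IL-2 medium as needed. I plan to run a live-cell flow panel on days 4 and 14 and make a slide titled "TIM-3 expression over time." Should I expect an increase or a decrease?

A slide made from that panel would say that expression declines, when all you had shown was a decline at the surface. Expect the flow signal to fall. Over the same days, TIM-3 mRNA normalized to 18S rRNA and total protein normalized to actin go up markedly.

Late effectors have a larger proportion of their TIM-3 inside the cell, where your stain misses it. That may not be the entire explanation, as flow and blots also use different antibodies, protein states and normalization.

The essential change is to measure total protein alongside the surface.

1. On each day, count every donor's cells and take two aliquots.
2. Stain the first with PE-conjugated F38-2E2, using 5 µL per test for 30 minutes on ice. Wash, acquire at consistent settings, and note forward scatter as an indication of size.
3. Lyse the second and immunoblot with D5D5R, loading the same number of cells in every lane.
4. Quantify TIM-3 per cell and per β-actin, and compare days within each donor.

If total per cell falls along with the surface signal, flow has the direction right in your hands. If an increase appears only once you divide by actin, it is a product of that division. If total per cell stays level or climbs while the surface dims, flow is not tracking total expression.

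In that last case, look for the internal pool by confocal microscopy. Fix in 2% paraformaldehyde, permeabilize for 5 minutes in 0.1% Triton, and block for 30 minutes in 1% FBS. Apply unconjugated F38-2E2 followed by a fluorescent secondary matched to its isotype, each at 1 µg/mL for 30 minutes, washing after each.

Put two graphs on your slide, one headed "Surface TIM-3" and the other "Total TIM-3."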